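Dear student,

Embryologists block a protein's synthesis to learn what depends on it. In sea urchins, however, a brief burst of β-catenin production after fertilization is enough to activate skeletal genes. A block applied just afterward makes them seem independent of it.

Pharmacologists meet something similar when inhibiting a kinase pathway in vascular muscle. Overall phosphorylation drops, but the maximal calcium response can persist, probably because little kinase is required. In both fields, a remnant passes for the whole. Now to your project.

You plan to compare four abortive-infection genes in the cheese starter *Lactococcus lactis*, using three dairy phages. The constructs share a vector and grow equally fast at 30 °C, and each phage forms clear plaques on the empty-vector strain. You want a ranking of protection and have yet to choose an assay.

Ask whether your endpoint could be reached on a remnant, because then substantial inhibition will be invisible. Surviving progeny would be your leftover β-catenin or kinase, and a plaque your apparently normal response. Useful genes might rank as worthless.

For one defense family in enteric bacteria, plating can understate protection seen in liquid, probably for this reason. In *Lactococcus* I only suspect it, so run both assays on every pair, even if your plates agree. Infect matched exponential cultures at 0.001 to 0.01 phage per cell. Pilot the timing to get at least hundredfold control amplification before any plateau, then remove cells and titer on the empty-vector strain. Use three biological replicates, and credit any gene that consistently lowers yield, whatever its plaque count.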